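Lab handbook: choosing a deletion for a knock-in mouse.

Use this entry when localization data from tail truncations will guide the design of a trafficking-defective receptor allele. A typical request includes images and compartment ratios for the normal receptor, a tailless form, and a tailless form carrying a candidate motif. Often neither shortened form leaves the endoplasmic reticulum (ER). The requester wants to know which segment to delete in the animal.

The usual approach is to target the intervening domain because the motif failed to replace it. However, a flush truncation can also remove a basic residue that seats the helix, so the allele may target the wrong segment.

1. Inspect the cut for lost lysines or arginines. If the flank is intact, investigate other folding or export faults.
2. Test the truncation with the native basic residue, the motif, both and neither. This is the deciding step, because ER exit may require both.
3. Include a neutral replacement to assess spacing, and use a small tag on the other terminus to avoid stabilizing the cut.
4. Compare background-corrected destination fractions with intact, untargeted and ER-resident controls, with and without endogenous receptor. Escape or assisted transport can resemble targeting.
5. Restore larger elements individually before nominating one for deletion, and preserve the basic flank in the allele so that its phenotype is interpretable.

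The junction effect is documented for one receptor, with partial rescue, so test yours before ordering animals.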